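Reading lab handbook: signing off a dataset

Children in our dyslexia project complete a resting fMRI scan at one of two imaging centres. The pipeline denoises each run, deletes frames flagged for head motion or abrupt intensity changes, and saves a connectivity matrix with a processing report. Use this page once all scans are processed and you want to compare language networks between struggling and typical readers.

1. List each child's deleted-frame count and retained proportion beside mean displacement. Averaging motion over surviving frames hides how much a fidgety child lost.
2. Within each centre, correlate all three with every connection across children. Connectivity can follow data loss even when motion passes.
3. Permute each measure to establish chance, and require the conventional 95% or greater shared area between observed and permuted correlation densities.
4. On any failure, reconsider denoising or exclusions, then repeat all checks before comparing readers. Otherwise, lost frames could masquerade as a dyslexia effect.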